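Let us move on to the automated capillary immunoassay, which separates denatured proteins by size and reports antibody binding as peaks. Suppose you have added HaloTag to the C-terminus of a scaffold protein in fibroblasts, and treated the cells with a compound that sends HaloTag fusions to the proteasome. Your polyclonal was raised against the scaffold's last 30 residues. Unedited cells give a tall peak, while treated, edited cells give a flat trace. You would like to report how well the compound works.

You cannot report that yet, because an inactive compound could give the same trace. The instrument sees only what the antibody binds. A polyclonal against a short tail may rely almost entirely on an epitope that includes the terminal carboxyl group, and your tag has turned that group into a peptide bond. All thirty residues remain, but no amount of unfolding will recreate the end. Evidence for this failure is sparse, so find out whether it applies to you.

Load unedited cells, edited cells given vehicle, and edited cells given compound. Probe replicate capillaries with your polyclonal and with an antibody against a distant region. In the vehicle sample, insist on a peak roughly 33 kDa above the native position.

If only the distant antibody shows it, measure with that one. If both do, either will serve. If neither does, you have not established expression.

Then dilute the edited vehicle lysate to find your linear range and detection limit. Using loading-normalised peak areas, depletion is 1 − (compound area / vehicle area).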